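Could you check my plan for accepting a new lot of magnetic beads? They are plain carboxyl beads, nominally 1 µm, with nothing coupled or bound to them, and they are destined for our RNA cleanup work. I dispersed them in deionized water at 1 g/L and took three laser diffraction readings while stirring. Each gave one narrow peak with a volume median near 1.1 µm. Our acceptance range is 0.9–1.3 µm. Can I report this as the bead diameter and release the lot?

Yes, you can. Water becomes a doubtful sizing medium when oligo(dT) beads carry RNA, because they can form clusters several micrometres across within minutes, even under vigorous stirring. The bound RNA probably links them. Yours are bare carboxyl beads, which stay separate in water, so the ordinary reading applies.

Confirm that the background and obscuration met the instrument's limits, average the three medians, and compare the result with your acceptance range. Report about 1.1 µm, together with the distribution width, medium and concentration, and pass the lot on size.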